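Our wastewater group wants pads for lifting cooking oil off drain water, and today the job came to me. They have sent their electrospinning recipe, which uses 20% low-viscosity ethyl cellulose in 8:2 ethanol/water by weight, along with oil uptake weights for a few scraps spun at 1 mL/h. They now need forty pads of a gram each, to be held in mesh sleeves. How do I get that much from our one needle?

I should try 100–150 mL/h, in the hood with the collector grounded. Small increases would mislead me, because clogging worsens around 10 mL/h and the jet steadies only far beyond that. So I will step through 10, 30, 60, 100, and 150 mL/h, carrying on when the cone withdraws into the needle. Despite the flow, I expect porous, beadless microfibers instead of puddles, more even than the scraps and better at absorbing oil. The evidence covers just one recipe and rig, so I will confirm with repeat runs and electron micrographs.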